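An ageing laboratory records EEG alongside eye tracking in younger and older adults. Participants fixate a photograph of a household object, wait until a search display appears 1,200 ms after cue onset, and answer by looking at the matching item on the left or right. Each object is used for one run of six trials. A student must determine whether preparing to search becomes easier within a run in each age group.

**1. What would a quick analysis get wrong?**

It could report growing effort in people who are actually improving. For simple shapes, a declining late positive component (LPC) is taken to indicate declining load. Photographs tend to produce a frontocentral negative slow wave in the same interval. Repetition reduces it, so voltage climbs and resembles an expanding LPC. Answering by gaze does not remove this problem, which arises in the response to the cue.

**2. How should the student identify and measure the activity?**

Identification matters most. Apply an averaged-mastoid reference and a 200 ms pre-cue baseline. Combine target sides, but never mix in shape-cue trials, whose trend may cancel the effect. Within each group, average over repetitions, draw Fz, Cz and Pz individually, and map 475–700 ms. Centroparietal positivity favours an LPC, while sustained frontocentral negativity favours the slow wave. Location matters because sign depends on the reference.

For the slow wave, extract signed mean Cz voltage across that window per person and repetition, avoiding positive peaks and rectified area. Score the N2 at Cz over 200–250 ms, and the N400 over 350–450 ms at sites selected from the collapsed map.

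Test repetition using a Greenhouse–Geisser-corrected ANOVA, pooling only presentations after the second if trials are scarce. Subtract the first presentation from the mean of the rest. A positive answer indicates a reduced negativity.

**3. What would justify a conclusion about memory?**

Look for better performance and shrinking contralateral delay activity, calculated as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. That measure requires lateralised cues, so centrally fixated ones leave only the behavioural check. Where it is available, omit 200–300 ms, since the N2pc grows after first exposure. The frontal P170 cannot reliably confirm long-term storage.

If the slow wave shares the N400's map and trend, it may reflect continuing familiarity. Its interpretation rests on little evidence, so verify the pattern in each age group.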